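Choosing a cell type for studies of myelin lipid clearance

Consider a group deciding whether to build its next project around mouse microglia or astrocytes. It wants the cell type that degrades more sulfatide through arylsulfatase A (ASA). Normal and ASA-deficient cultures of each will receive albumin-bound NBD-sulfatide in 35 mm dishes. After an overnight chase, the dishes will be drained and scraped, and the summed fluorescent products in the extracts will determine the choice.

Draining the dishes is the step that would stop a lipid biochemist. In human fibroblasts, breakdown products are much more prominent in the medium than in the cells. Should these glia also export products, and do so unequally, the more active type could appear the weaker. Both fractions therefore need analysis.

Loading also deserves attention. FuGENE HD gives ASA-deficient mouse astrocytoma cells three- to fourfold the label that albumin provides. It works in microglia too, although its advantage in either of the proposed cultures is something to establish by running both carriers. Add a mixture of 5 nmol NBD-sulfatide in 1.5 µL methanol and 1.5 µL FuGENE HD to each dish. A 6-hour pulse, a wash and an 18-hour chase are followed by C18 extraction of the medium and thin-layer chromatography. Retain albumin if the reagent harms the cells or yields no additional product.

Finally, summing all products misleads, because microglia release labeled fatty acid even without ASA. The group should base its choice on galactosylceramide in medium plus cells, corrected for cell number and the matching deficient control.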